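Between the third and seventh days of culture, dividing T cells carrying an HIV reporter can lose much of their integrated viral DNA per cell. Cells expressing viral genes are probably outgrown, leaving silent copies overrepresented. More generally, a sample taken after growth under a burden describes the cells that coped, and these may be unlike the starting population.

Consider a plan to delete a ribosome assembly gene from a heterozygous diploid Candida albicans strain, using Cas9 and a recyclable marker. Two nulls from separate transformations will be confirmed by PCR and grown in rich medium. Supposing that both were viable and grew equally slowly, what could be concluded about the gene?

Each colony is a late sample of its transformation. Deletion corresponds to the costly viral expression, and cells with a forgiving genetic background to the carriers of silent copies. If only they form colonies, a lethal deletion will be described as merely slowing growth.

In this species, independent nulls can all carry loss of heterozygosity (LOH) spanning most of a chromosome, although selection is only a suggested explanation. The supposed result would thus establish neither that the parent can survive the deletion nor that the deletion causes the slowness. Earlier sampling helps with T cells, but cannot help if a colony's founder already had LOH.

Before concluding either, sequence both nulls, their immediate parent, and single-allele deletions and other edits produced by the same method. Plot alternate reads over total reads at parental heterozygous sites, where runs near 0 or 1 mark LOH. Nulls free of LOH and other suspect changes support dispensability in rich medium. If both carry large tracts, report only that they are viable in that altered background.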